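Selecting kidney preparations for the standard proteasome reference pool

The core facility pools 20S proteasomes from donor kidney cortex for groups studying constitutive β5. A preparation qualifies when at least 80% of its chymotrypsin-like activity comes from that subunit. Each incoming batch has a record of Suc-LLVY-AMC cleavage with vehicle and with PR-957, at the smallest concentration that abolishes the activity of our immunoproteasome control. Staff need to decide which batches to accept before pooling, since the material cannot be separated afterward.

1. Do not accept a batch on its recorded residual activity. Kidney can contain β1–β2–β5i proteasomes, which need more PR-957 than immunoproteasome. Their surviving activity resembles β5 and can push an unsuitable batch over the threshold.
2. Obtain this subtype from standard-proteasome cells strongly overexpressing β5i. Verify complete β5 replacement by immunoblot, because leftover β5 would mimic resistance.
3. Titrate it, the other three subtypes and each batch from 10 nM to 10 µM, matching enzyme concentration and pre-incubation. The shift has not been validated in tissue, so measure it locally.
4. Select the dose that fully blocks β1–β2–β5i and spares standard proteasome, or that separates them most. Excess inhibitor would disqualify good batches.
5. Calculate I = 1 − treated rate/vehicle rate, then f = (I_batch − I_standard)/(I_reference − I_standard). Use immunoproteasome and β1–β2–β5i in turn to bracket the β5i share.
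6. Accept only batches whose upper estimate is at most 0.20, because a lower bound cannot establish eligibility.
7. Before pooling, immunodeplete β5i from an aliquot. A fall in resistant activity reveals β5i that escaped inhibition.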